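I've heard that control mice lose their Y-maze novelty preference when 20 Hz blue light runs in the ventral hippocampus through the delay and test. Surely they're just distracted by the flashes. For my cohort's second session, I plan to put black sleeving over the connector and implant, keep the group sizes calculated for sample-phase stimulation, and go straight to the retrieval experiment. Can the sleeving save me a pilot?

No, because I'm treating one possible explanation as settled. Opsin-free mice do fall to chance in that kind of repeat session, and the light is probably responsible. But it might act through heating or another direct effect on tissue, and there is a smaller chance that retesting is the cause. Sleeving should help only if visible light is the trouble.

If I guess wrong, my controls sit at 50% and no cohort is large enough to show a deficit. Even a partial recovery could leave my sample-phase numbers underpowered.

The sleeving is still a sensible first attempt, so it goes into the pilot. I'll fit it to tethered, opsin-free mice with the same previous maze exposure as my cohort, and run the delay-and-test schedule with the laser on in one group and off in another.

If only the lit mice stay at chance, covering wasn't enough and I'll redesign. If both groups do, I'll look into the assay, tether and retesting, then pilot again. I'll book the retrieval experiment only when sleeved, lit controls clearly favor the novel arm, and recalculate power from their margin.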